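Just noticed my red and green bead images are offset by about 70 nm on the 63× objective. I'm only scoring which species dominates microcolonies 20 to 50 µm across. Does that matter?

No, that won't affect your scoring. A 70 nm offset is only 0.35% of the width of your smallest microcolony, and well below the roughly 200 to 250 nm resolution of a high-aperture 63× objective. A shift that size is ordinary residual chromatic aberration or filter alignment, so carry on without correcting it.

Keep the bead images in case you later want to measure subcellular colocalisation, where you would register the channels first.

For calling dominance, brightness differences between the labels matter more. Compare the area or volume each species occupies, using a consistent thresholding rule for each channel, so that the brighter label doesn't win the close calls.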